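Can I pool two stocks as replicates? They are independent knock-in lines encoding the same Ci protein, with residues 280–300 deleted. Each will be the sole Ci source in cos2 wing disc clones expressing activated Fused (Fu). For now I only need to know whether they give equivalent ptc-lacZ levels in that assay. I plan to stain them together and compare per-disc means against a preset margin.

You are combining a shortened protein with the loss of its partner, which can alter even the direction of a response. Without Cos2, Fu stimulates intact Ci, but leaves variants missing a site cluster unchanged or inhibits them, for reasons unknown. Your deletion removes S286/T294, so this may well happen, and it would matter if you were inferring normal Fu responsiveness.

However, you are asking whether two lines agree, and they make the same protein under the same conditions. Any inhibition due to that deletion applies equally to both. Go ahead with your comparison, treating each disc as one observation. If the confidence interval for the difference lies within your margin, pool the lines for this assay.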